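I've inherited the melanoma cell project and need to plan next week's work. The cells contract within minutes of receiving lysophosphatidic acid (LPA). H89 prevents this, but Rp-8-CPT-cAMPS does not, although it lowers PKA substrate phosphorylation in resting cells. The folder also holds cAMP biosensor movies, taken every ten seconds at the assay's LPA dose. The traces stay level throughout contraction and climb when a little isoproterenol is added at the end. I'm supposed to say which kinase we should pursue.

Can I believe the negative Rp result? I would distrust it if the stimulus raised cAMP, because that is what the drug competes with. It can then work at rest, lose under strong stimulation, and work again with three- to fourfold less agonist. In that case I'd dilute the agonist before accusing H89 of anything. Knowing that LPA receptors can couple to Gi wouldn't reassure me, either. CXCL12 uses Gi and still pushes cAMP up in CEM T cells, partly through calcium.

But here I have the measurement. cAMP stays level in these cells at this very dose. The sampling is fast enough to catch a brief pulse, and the isoproterenol response shows that the sensor can report a rise. The phosphorylation data tell me the antagonist gets in and acts. With no extra cAMP to displace it, an LPA titration has nothing to rescue.

I'll take the ordinary reading, then: H89 is probably hitting something else. It inhibits ROCK, which drives contraction, so I'll test Y-27632 against vehicle at our existing LPA dose.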